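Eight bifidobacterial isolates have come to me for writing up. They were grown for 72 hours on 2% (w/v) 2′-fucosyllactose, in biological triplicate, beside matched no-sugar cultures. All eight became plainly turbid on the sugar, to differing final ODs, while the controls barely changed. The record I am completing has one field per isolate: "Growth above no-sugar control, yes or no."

Would 2% mislead me here? It can when final OD is used to grade strains, because biomass may peak at a lower concentration and a good grower can then look mediocre. But this record asks only whether growth exceeds the control, and all eight clearly do. A higher yield at some other dose would leave every answer unchanged, so a concentration series is unnecessary. I'll make the usual comparison of blank-corrected readings with the matched controls, enter yes for each isolate, and note the concentration and incubation time.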